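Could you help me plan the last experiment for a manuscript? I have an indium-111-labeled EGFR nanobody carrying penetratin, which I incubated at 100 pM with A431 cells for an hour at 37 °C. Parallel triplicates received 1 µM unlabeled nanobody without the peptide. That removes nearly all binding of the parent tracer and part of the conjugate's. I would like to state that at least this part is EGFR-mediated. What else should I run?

Writing "at least" could overstate your targeting. Even peptide-free blocker can remove conjugate binding that has nothing to do with EGFR, however cleanly it behaves against the parent tracer.

Repeat the assay on A431 and its EGFR knockout side by side, giving each line tracer alone and tracer plus 1 µM blocker. At equal cell numbers, report the activity lost on A431 minus the activity lost on the knockout. Treat this as an unvalidated estimate. If blocked A431 wells remain above blocked knockout wells, titrate the blocker on both.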